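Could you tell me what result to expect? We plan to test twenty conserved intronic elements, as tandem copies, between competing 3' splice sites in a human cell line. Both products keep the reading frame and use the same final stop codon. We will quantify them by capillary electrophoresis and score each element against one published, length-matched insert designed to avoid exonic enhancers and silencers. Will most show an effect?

People usually ask about nonsense-mediated decay, but neither product has a premature stop, so that should not skew your ratio.

I would ask instead about resting twenty verdicts on one supposedly inactive sequence. Being cleared of one activity does not clear a control of others, and whatever it does is deducted from every result. PIR3.5, sold as the inactive counterpart of a kinase inhibitor, kills more cells than the inhibitor in some leukaemia lines, for unknown reasons.

Your insert was cleared only of exonic signals. Intronic motifs are five to seven bases long and number in the hundreds, so it could easily contain one. Expect most of your elements to suppress the intron-proximal site, which is their usual behaviour in this position. But if the control suppresses too, those of equal strength will score zero, and inert ones will appear to enhance that site.

To make the scores interpretable, search the control and its cloning junctions for conserved intronic motifs, checking every member of each family. Add six to nine unrelated, screened controls of the same length, each transfected in triplicate, since a search misses some active sequences. Reclassify any control that both contains a motif and shifts splicing as predicted, say so, and keep unexplained outliers visible. Score your elements against the remaining average, then see which calls survive comparison with the most suppressive remaining control.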